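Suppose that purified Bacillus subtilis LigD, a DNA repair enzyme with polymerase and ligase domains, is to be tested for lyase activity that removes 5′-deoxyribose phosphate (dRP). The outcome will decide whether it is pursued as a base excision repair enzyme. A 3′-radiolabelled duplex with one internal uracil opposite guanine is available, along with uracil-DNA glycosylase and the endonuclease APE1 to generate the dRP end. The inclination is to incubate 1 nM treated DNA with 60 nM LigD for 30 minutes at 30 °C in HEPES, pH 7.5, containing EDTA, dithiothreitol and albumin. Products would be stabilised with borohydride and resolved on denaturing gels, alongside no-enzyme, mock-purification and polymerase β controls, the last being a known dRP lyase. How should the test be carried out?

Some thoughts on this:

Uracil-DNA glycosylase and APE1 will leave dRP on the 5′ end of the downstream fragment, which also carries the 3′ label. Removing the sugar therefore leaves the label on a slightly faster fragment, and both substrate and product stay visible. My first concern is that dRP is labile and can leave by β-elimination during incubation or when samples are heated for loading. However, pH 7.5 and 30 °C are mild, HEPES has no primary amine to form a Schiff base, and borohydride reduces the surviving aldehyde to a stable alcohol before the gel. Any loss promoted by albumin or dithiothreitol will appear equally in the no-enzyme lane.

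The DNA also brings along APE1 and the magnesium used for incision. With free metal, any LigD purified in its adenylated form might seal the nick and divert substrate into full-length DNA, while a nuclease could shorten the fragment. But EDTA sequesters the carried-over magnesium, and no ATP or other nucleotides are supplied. Are all the suppressed reactions merely competitors, though? The same conditions stop LigD's polymerase from inserting cytosine opposite the exposed guanine. In a protein performing successive repair steps, one step might prepare the substrate for the next, even if the later chemistry needs no metal.

This is only a suspicion on the facts supplied. It took direct testing of B. subtilis LigD to find that appreciable dRP release generally follows gap filling, and the evidence for that remains slim. Polymerase β has no such requirement, so that control would offer no warning. A lane lacking nucleotide would expose the difference.

The test should therefore include 0.6 mM MnCl₂ without excess EDTA, in paired reactions with and without 10 µM dCTP, keeping the other conditions and controls. The mock purification should receive the same additions, since metal can activate host nucleases. As sealing is now possible, score alkali-resistant full-length DNA and adenylated intermediate together with the free 5′-phosphate product. I would have reasonable confidence in that result, and would not reject LigD on an unfilled gap alone.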